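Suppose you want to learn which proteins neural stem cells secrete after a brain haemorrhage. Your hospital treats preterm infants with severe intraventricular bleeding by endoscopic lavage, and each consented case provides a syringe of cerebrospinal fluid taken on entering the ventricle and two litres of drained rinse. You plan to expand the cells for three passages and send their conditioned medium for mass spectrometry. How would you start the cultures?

Most of you would spin down everything to get more cells. But every cell in the flask contributes to that medium, and cultures grown from rinse tend to have under half the proportion of CD133-positive cells, even by passage 3. Mix it in, and you risk crediting stem cells with their neighbours' proteins. So plate only the syringe drawn before irrigation, after spinning it at 370 × g for 10 minutes. Experience here is still slight, so grow some rinse separately and compare CD133 staining before you collect any medium.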